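Until you have waited long enough, slow looks exactly like unable. Take a thick slice of spinal cord at room temperature and add the channel blocker ZD7288. After twenty minutes, neurons that need the channel may still be firing. Block takes well over an hour, probably partly because the drug must reach deep cells.

Or treat cancer cells with carboplatin and stain them on day three. Sensitive and resistant cells can give overlapping curves, probably because the sensitive ones haven't finished dying. In either experiment, a conventional stopping time erases a real distinction. Now let's try chromatin.

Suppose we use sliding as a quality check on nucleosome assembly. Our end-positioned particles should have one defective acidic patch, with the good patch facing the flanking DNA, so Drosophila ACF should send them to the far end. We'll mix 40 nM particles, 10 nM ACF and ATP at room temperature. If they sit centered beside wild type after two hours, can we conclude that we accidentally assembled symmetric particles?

Notice that we're identifying something by what it hasn't done yet, which penalizes anything slow. Our centered particles resemble those still-firing neurons, or the doomed cells that stain like survivors. When enzyme is limiting, correctly assembled asymmetric nucleosomes dwell in the middle and need overnight to days to move on, probably because the reaction equilibrates slowly. We could throw away a good batch.

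So an early centered band can't tell us which particle we made. Keep sampling at 4, 17, 48 and 90 hours, with wild-type and no-ATP controls. And run a second tube with 100 nM ACF, starting at 15 seconds. Judge the assembly by whether its band rises and then falls, promptly with excess enzyme and eventually with limiting enzyme.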